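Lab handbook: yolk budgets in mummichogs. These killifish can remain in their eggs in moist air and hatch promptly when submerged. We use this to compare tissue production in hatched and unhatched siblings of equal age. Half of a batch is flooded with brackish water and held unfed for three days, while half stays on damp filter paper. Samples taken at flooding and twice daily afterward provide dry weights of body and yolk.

The customary calculation divides tissue gain by yolk loss, but unfed hatchlings may swallow biofilm, which inflates that ratio.

1. Inspect both groups' guts before drying, because clear water does not prove fasting. Evidence for this risk is thin, so check every batch.
2. Score yolk, foreign matter and feces separately against unhatched siblings, because yolk depletion and ingestion can coincide.
3. Calculate efficiency only from samples predating ingestion, because emptying a gut leaves food-built tissue behind.
4. List both yolk use and feeding as possible causes of any later advantage, because weight cannot separate them.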